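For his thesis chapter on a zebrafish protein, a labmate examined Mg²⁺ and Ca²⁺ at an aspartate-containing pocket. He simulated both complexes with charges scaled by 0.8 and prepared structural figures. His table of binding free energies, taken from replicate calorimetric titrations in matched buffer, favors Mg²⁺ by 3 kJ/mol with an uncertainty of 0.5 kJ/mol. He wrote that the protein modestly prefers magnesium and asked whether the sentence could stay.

A rushed verdict would wrongly discard this preference as a simulation artifact. That concern applies when affinities are calculated with 0.8 scaling for both ions, which can underbind calcium by about this much and calls for separate acetate calibrations. His affinities came from calorimetry, so the simulated charges never entered them.

The sentence can stay. He should report the difference as usual, using ΔΔG° = RT ln(Kd,Mg/Kd,Ca), with its uncertainty, the buffer and the temperature. His result means that magnesium binds roughly three times more tightly under those conditions.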